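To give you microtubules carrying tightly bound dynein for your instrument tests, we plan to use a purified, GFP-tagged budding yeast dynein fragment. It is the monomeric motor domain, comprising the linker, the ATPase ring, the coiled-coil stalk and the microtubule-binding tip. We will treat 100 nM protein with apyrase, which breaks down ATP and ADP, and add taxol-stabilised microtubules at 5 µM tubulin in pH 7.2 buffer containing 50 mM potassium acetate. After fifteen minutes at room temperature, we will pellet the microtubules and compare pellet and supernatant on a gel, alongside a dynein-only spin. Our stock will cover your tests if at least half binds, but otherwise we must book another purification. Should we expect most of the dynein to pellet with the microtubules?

Dynein grips microtubules tightly when its main ATPase site is empty or holds ADP, and loosens its grip when ATP binds. Apyrase should therefore favour the strong state, where I would expect a dissociation constant around a micromolar or below. Tubulin is in fiftyfold excess, so binding barely depletes the available sites. The bound fraction is then 5 divided by the sum of 5 and the dissociation constant in micromolar, giving 83% at 1 µM and 96% at 0.2 µM.

Apyrase will not remove every nucleotide molecule, and some ADP may stay trapped in the ring's regulatory sites. That could weaken binding somewhat, but the dissociation constant would have to exceed 5 µM before less than half bound. Leftover ATP is consumed by both apyrase and dynein, and nothing described regenerates it, so it cannot keep driving release.

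A monomer has no second head to hold on when the first lets go, which would matter for sustained walking or repeated washing. During pelleting, however, a detached motor is still surrounded by microtubules and can rebind. The interface is partly electrostatic, but 50 mM potassium acetate at pH 7.2 is mild enough to preserve it.

Taxol also leaves a little tubulin unpolymerised, and any purification contains some damaged motor. If only 4 µM tubulin pelleted and a tenth of the dynein could not bind, a 1 µM dissociation constant would still put 0.9 times 0.8, or 72%, in the pellet. Those losses together leave a comfortable margin. Aggregated protein could inflate the apparent binding, but the dynein-only spin measures that, and the motor runs far above tubulin and apyrase on a gel.

Yes, I expect most of the dynein to pellet with the microtubules, probably three quarters or more, and I am quite sure it will exceed the half you need. Run the binding test as described, with no reason at present to book another purification.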